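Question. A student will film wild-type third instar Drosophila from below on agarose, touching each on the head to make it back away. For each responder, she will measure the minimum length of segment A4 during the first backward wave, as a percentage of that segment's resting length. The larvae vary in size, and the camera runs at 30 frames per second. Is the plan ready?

Model answer. Unequal body size is the obvious concern, but each segment is scaled to its own resting length.

She is also using a passing stimulus to study a rhythmic movement. That can fail when a measurement requires the rhythm to keep going, since the response may end too soon. For backward period and phase, the answer is to leave a filament of dental floss tied around the thorax, which gives bouts of 3–10 waves.

Her measurement, however, has no requirement for repetition. It is complete once the first wave has passed A4, and a larva that then crawls forward has already provided everything she needs. She should proceed as written, touching the head, finding the frame in which A4 is shortest, and measuring between its bounding denticle bands, with no tie.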